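# Beads that bind only once

In optical-trap assays, blocked, protein-coated beads exposed to an actin-binding fusion protein can give a single binding event even without the ligand for covalent coupling. Counting every binder can therefore overstate how many beads carry properly anchored protein. The evidence is a passing observation with HaloTag ezrin-T567D on BSA-coated silica, and the frequency isn't established.

Load may pull weakly adsorbed protein off the blocking layer. Alternatively, a poorly accessible molecule or nonspecific contact may bind too rarely to be seen twice.

In general, covalent chemistry does not prevent adsorption, and a rupture does not identify which link broke. Other proteins and surfaces may behave differently, so run a ligand-free control by default.

## Procedure

1. Prepare ligand-bearing and ligand-free beads in parallel. One workable coating uses EDC/sulfo-NHS-activated carboxyl silica beads at 9 mg/ml with 17 μM ligand-bearing or control BSA.

2. Block both sets, incubate them with the full fusion protein and wash them identically. Controls that omit the fusion protein or use only the tag cannot reveal adsorbed active protein.

3. Before excluding any beads, scan about 50 to 100 of each kind. After any first event, keep testing for about ten times the usual interval between events on repeatedly binding beads. A properly anchored molecule can also bind just once in a short scan.

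4. If ligand-free beads bind once while coupled beads repeat, count only beads with at least two events as active. This is a workable rule, but it isn't established that it improves counts or lifetimes.

5. Report single-event beads separately, and give results with and without them.

## When the usual approach is right

Beads without the fusion protein remain the right control for whether the blocked surface itself binds the filament. Counting every binder is fine for a conservative occupancy estimate, because it only raises the estimated risk of multiple molecules. Analyzing single events is right when the first pull irreversibly changes the molecule, provided you establish specificity another way, such as by an unfolding fingerprint.

## Deciding

If ligand-free beads bind repeatedly, the two-event rule will not protect you, so try better washing or blocking first. If only coupled beads give single events, and these are common, investigate slow rebinding or pulling damage before discarding them. If ligand-free beads are silent and single-event coupled beads are rare, keep the usual analysis and report an upper bound on the background. Adopt the rule when ligand-free beads bind once and real molecules should rebind several times while you watch.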